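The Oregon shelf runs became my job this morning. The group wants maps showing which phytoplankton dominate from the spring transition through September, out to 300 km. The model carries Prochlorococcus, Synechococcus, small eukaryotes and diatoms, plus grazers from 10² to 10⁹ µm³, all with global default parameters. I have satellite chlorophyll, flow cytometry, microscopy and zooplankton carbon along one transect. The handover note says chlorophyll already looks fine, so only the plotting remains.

These maps are about who holds the biomass, and chlorophyll can't vouch for that. Before plotting, I need to read the grazing routine. If the defaults give every grazer the same refuge at low prey, whether a sigmoid or a fixed cutoff, I could get Prochlorococcus on top and diatoms at the bottom, with small cells winning even on the shelf. The likely cause is that the best nutrient competitors are getting too much protection.

What matters most is letting small grazers feed at food levels where large ones have stopped. I'll build that in before touching growth rates.

1. For each grazer, I'll total the biomass of all prey, weighted by size preference, and call it F.
2. I'll assign T = a·V^0.27, with grazer volume V in µm³ and T in mmol C/m³. Starting at a = 0.012, my thresholds will span roughly 0.04 to 3.
3. The food that counts is then X = max(F − T, 0).
4. Specific ingestion becomes gmax·X/(X + k)·(1 − exp(−ΛX)), with maximum rate gmax, half-saturation constant k and Λ = 1 m³/mmol C. I'll apportion it by each prey's contribution to F.
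5. Holding everything else fixed, I'll add a run at a = 0.025, which favors bigger plankton, and a control with one threshold for all.

I won't spend the week sweeping that single threshold or broadening diets, since neither is likely to bring diatoms back.

To choose a, I'll compare group carbon along the transect, the order of seasonal peaks and the ratio of zooplankton to phytoplankton carbon. The lower value sits closer to the few feeding measurements available, though the higher may give a better ratio.

Support for the scaling is limited to one untuned regional model, so our own observations get the last word. I'll watch for lost grazer classes and missing giant diatoms. I also can't say how prey switching or a different zooplankton mortality term would change the maps.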